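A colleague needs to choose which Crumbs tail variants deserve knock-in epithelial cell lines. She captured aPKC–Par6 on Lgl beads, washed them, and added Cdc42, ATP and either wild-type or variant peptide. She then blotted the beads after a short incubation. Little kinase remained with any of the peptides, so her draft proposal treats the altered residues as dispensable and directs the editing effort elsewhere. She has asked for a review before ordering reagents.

Blots like these arise when a kinase that was probably stalled with ADP inside the cell reaches the assay with its site mostly empty. ATP enters, phosphorylation proceeds, and most of the complex separates in minutes without help. Crumbs and Cdc42 appear to accelerate ADP departure, so even a dead peptide could look normal here. The residues cannot yet be dismissed.

She should repeat the assay after incubating the beads in buffer with 10 µM ADP and 10 mM MgCl2. Working at 16 °C, she should add the regulators, follow at once with 100 µM ATP, and sample from zero to 15 minutes. Initial rates of decline in aPKC/Lgl, compared with ATP alone, can then inform the shortlist.

Because this mechanism is inferred, she must first see ADP suppress ATP-only release and wild-type regulators rescue it. If the variants still tie, she should lower the peptide concentration to exclude saturation. Variant ranking by this assay remains unproven, so the cell lines should be treated as tests of its predictions.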